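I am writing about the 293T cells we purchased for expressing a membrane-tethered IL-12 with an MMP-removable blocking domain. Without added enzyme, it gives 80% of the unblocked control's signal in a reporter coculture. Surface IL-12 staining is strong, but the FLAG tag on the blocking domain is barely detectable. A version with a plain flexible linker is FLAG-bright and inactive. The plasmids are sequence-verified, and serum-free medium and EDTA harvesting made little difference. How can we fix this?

Your results strongly suggest that the cells' own proteases are cutting the linker and releasing the blocking domain. The flexible-linker control shows that the blocker and tag both work, and your medium and harvesting tests argue against serum or trypsin. This is normal for 293T cells, so a replacement vial is unlikely to help.

These cells express MMP-2, MMP-11 and the membrane-anchored MMP-15, -16 and -17, which are the likeliest culprits, though ADAM10 and ADAM17 also cut many broad MMP substrates. The other main possibility is furin cleavage during secretion, particularly if the linker or its junctions contain an arginine-rich motif.

To distinguish them, treat parallel wells from transfection onward with 10 to 25 µM GM6001 or about 10 µM marimastat, 25 µM of the furin inhibitor decanoyl-RVKR-CMK, or DMSO alone. Stain for FLAG and IL-12 at 24 to 48 hours and compare their ratio with that of your flexible-linker control. Early treatment matters because inhibitors only protect molecules that are still intact. An anti-FLAG blot of concentrated medium can confirm release of the blocker.

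If metalloprotease inhibition raises FLAG, you can use it temporarily, though blocking will probably be incomplete. Try about 1 to 5 µM GI254023X as a follow-up to check for ADAM10. Wash out inhibitors before adding your activating MMP, and expect background to return during a long coculture. If the furin inhibitor works, remove the basic motif. If neither helps, replace the substrate, as another protease class may be responsible.

For a lasting fix with this linker, we recommend obtaining or making 293T cells lacking all five MMPs, which takes several weeks or more by CRISPR. This may not work in every lab, so confirm that undigested FLAG and activity match your flexible-linker control and that digestion restores signaling.

Alternatively, screen three or four substrates more selective for your intended MMP, with short flanking spacers. Choose one that stays FLAG-bright and inactive until digested. Check FLAG after coculture too, since the reporter cells may also cut it, especially if they are HEK293-derived, and may need the same knockouts.

If all of them leak, try another host such as CHO, checking FLAG retention first. A TEV-cleavable version would let you demonstrate controlled activation in the meantime.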